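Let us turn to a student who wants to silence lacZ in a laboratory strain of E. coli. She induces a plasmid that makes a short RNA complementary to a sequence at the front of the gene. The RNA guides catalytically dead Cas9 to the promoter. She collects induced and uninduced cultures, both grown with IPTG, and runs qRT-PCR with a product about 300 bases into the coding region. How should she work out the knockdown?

A qPCR signal reports only on the stretch of RNA that its primers span. We must therefore ask whether her stretch represents the message as a whole.

Sometimes it would not. When an antisense RNA pairs with a message, that site can disappear while downstream RNA survives. You would then set one primer inside the targeted region and one outside, capturing the loss without amplifying the antisense. Laboratories differ on how general that behavior is, so in such an experiment you should compare both positions yourself.

But look at what her RNA binds. It takes dead Cas9 to promoter DNA and prevents transcription from starting. Nothing pairs with the message to leave an orphaned tail, so her downstream product is a sound measure.

She proceeds normally. After checking her controls without reverse transcriptase, she subtracts the reference Ct from the lacZ Ct in each culture. Induced minus uninduced gives ΔΔCt, and 2^(−ΔΔCt) gives the fraction remaining. One minus that fraction is her knockdown, and she has no reason to redesign her primers.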